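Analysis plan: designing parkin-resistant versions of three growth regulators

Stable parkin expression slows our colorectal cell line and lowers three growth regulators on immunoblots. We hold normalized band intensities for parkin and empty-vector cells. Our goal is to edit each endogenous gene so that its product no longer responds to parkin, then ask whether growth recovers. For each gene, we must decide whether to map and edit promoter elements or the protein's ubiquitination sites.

Each choice depends on assigning the mechanism correctly. Rescue by a catalytic-cysteine mutant will not decide it, because such mutants can lose repression too. We could end up editing lysines in a protein controlled entirely through its promoter.

We will first attach an N-terminal nuclear export signal (NES) to unmutated parkin, verify nuclear depletion by imaging and fractionation, and match wild-type (WT) abundance to it. We will measure mRNA under every construct and calculate protein retention relative to empty vector (EV) as R = (EV − NES)/(EV − WT).

- If only WT lowers mRNA and R is near zero, we will pursue the promoter.
- If mRNA is unchanged and R approaches or exceeds one, we will pursue ubiquitination sites.
- If only WT lowers mRNA but both lower protein, we will pursue both.
- If the fusion still represses, we will defer the decision.

This strategy is thinly validated, misses nuclear degradation and risks tag effects. Editing will therefore await promoter occupancy and reporter evidence, or co-immunoprecipitation and half-life evidence.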